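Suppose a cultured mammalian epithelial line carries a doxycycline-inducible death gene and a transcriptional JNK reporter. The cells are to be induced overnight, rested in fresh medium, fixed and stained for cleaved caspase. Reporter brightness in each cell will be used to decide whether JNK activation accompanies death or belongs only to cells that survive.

Brightness reflects reporter made, minus reporter lost, before fixation. Caspase staining picks out whichever cells are dying at that moment. Both depend on time, so their overlap can too.

In hid-ablated fly wing discs it does: after recovery, dying cells are labeled following a short pulse but only weakly following a long one. For cultured cells, this needs checking.

Therefore, compare short and overnight inductions, each with and without recovery, against equally treated cells lacking the death gene. If labeling differs, run a time course. If it agrees, keep the overnight design and conclude only for those times.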